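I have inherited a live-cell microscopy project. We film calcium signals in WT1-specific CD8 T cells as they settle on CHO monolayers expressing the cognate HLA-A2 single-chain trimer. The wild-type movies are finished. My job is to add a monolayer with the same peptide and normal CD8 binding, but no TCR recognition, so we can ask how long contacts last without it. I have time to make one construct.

A hasty K66A control could make me label weakly stimulated contacts as TCR-independent. Borrowed hotspots can leave recognition, and K66A can lower ligand density even with a tethered peptide.

I will make V152E instead, counting from the mature heavy chain's start, and match bright stable clones to wild type. Its record covers few TCRs, so before filming I will require CD107a, IFN-γ and TNF to remain at untransfected background after three hours of coculture. I will also compare calcium traces against untransfected monolayers. Passing would establish lost activation, although binding would remain unmeasured.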